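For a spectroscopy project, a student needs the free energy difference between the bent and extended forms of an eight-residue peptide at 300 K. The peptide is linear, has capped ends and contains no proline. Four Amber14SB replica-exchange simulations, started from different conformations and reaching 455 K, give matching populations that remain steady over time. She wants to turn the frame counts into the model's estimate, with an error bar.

Use the 300 K frame counts directly, and take the uncertainty from the independent runs. Matching repeats can mislead for small head-to-tail rings, where closure can force neighboring ψ angles to flip together and leave every run in one trap. This chain is linear, so it has no closure constraint, and the usual convergence checks are adequate.

The estimate follows from how the frames are generated.

1. Replica exchange preserves the Boltzmann distribution at each temperature, so a configuration x appears with probability proportional to exp[−U(x)/RT], where U is its molar energy.
2. Integrating over the configurations of state i gives its partition function Zᵢ. After equilibration frames are discarded, its expected count Nᵢ is proportional to Zᵢ.
3. Since Gᵢ = −RT ln Zᵢ, subtraction gives G_bent − G_extended = −RT ln(N_bent/N_extended), with RT = 0.596 kcal/mol.
4. Successive frames are correlated, so calculate one difference per run. Report the mean and the standard error s/√4, where s is the standard deviation of the four values.

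The result is the equilibrium estimate for her chosen force field and solvent.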